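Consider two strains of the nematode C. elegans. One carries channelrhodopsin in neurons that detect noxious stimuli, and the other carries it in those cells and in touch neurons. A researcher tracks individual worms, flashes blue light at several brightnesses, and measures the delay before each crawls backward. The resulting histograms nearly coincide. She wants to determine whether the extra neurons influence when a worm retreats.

Suppose neuron i begins firing when light exceeds a threshold θᵢ. A bright square pulse crosses all these thresholds simultaneously. Making it brighter leaves that synchrony intact, so different populations can yield similar delays.

Now let I(t) = Imax × t/T. Ignoring adaptation, neuron i starts at tᵢ = Tθᵢ/Imax, and two neurons start TΔθ/Imax apart. A shallow slope thus gives early inputs time to modify later ones. It also turns small fluctuations in the circuit's threshold into large fluctuations in delay. We should therefore test both waveforms and measure each worm's scatter as well as its typical latency.

1. Fix the lamp and illuminated area so that intensity follows the program.
2. Locate each worm's 50% threshold with five 100 ms pulses at each of five intensities, beginning low. Add three pulses at each of several levels above it.
3. Set T = 15 s and pilot Imax so that the faster strain reverses near 1–2 s, leaving time for stragglers. Hold this constant across strains.
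4. Because scatter requires repetition, deliver at least seven ramps per worm, counterbalanced with pulses and at least two minutes apart. Extinguish the light at reversal, but keep filming, since delay alone does not measure response strength.
5. Plot cumulative latencies by waveform, marking individuals. Report nonresponses and censor them at T. Describe any fast and slow pulse clusters separately.
6. Obtain each worm's ramp median and CV = SD/mean, and compare strains using worms as the units. Flag CVs affected by censoring.

Verify continuous illumination on late trials and look for drift. Full ramps in opsin-negative worms reveal heating, native light avoidance and spontaneous reversals.

This model is an untested simplification, and opsin desensitization also affects delays. Experimental support is narrow and comes from mice, so use the pilot to check whether these timings suit worms.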